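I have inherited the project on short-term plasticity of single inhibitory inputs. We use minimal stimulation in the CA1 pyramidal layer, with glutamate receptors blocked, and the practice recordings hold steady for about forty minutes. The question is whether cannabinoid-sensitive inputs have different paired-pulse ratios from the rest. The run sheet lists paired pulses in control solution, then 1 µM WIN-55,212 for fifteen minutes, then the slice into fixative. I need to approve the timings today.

Would fifteen minutes of WIN spoil anything? It would if another modulator had to follow on that input, because long exposures wash out poorly. Then I would give just 2 minutes at 10-12 ml/min and 32 °C, wash for about 5 minutes, and confirm recovery. But my ratios are collected before WIN arrives, and only fixation follows it, so lingering drug cannot affect them. I will keep the fifteen minutes, classify each input by its plateau mean against baseline, including failures, and compare the ratios between classes.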